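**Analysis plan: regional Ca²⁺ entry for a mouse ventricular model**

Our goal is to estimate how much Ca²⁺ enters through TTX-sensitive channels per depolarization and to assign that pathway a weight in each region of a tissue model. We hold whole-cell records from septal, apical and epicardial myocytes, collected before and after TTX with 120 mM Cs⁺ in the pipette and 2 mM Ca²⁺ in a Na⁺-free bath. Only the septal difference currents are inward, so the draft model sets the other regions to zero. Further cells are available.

We will obtain the model inputs from new recordings with impermeant NMDG⁺ in place of internal Cs⁺. Cs⁺ flows outward through Na⁺ channels and is blocked by TTX, so integrating the existing traces gives Ca²⁺ charge entering minus Cs⁺ charge leaving. That would understate septal entry and could assign zero to regions with real influx. All three regions will therefore be measured again.

**Solutions.** Pipettes will contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl, with Tris base for any overshoot. All reagents will be free of Cs⁺, K⁺ and Na⁺. The common bath will contain 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, taken to pH 7.4 with HCl. Pipette osmolality will be set just below bath osmolality.

**Acquisition.** Cells held at −100 mV will receive steps every 5 mV from −90 to −25 mV, first without and then with at least 10 µM TTX.

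**Quality control.** We will review every subtraction before pooling. Outward current or negative reversal will prompt longer dialysis and a stability check. The inward current must be abolished by holding at −50 mV and withstand 100 µM Ni²⁺ and 1 µM verapamil.

**Calculation.** Current density will be (control current − current in TTX)/capacitance. Integrating the difference current gives the inward charge Q, and Ca²⁺ entry in moles is |Q|/(2F), where F is the Faraday constant. Regional weights will be fitted to entire current density–voltage curves.

**Interpretation.** Evidence for unmasking is sparse and covers septal and apical cells at room temperature, so our own recordings must settle the epicardial value. Different weights will not be taken as proof of different channel composition. Applying them at physiological Na⁺ and temperature will be labeled an assumption.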